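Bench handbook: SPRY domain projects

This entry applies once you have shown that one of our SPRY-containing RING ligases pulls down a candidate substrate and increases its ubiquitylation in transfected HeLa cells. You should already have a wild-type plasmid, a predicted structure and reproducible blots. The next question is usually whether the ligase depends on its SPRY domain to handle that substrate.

1. Delete only the SPRY fold first. A mutated domain left in place can disable a protein that functions without it.
2. Preserve the neighbouring linker, because losing it may itself abolish binding.
3. Repeat both assays with wild-type, empty-vector and RING-dead controls, so that background is visible.
4. Score retained function at matched expression as "dispensable here", whatever point mutants suggest, since an absent domain cannot be doing the work.
5. Score lost function as "unresolved" pending alternative boundaries and a folding check, since the cut itself may cause damage.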